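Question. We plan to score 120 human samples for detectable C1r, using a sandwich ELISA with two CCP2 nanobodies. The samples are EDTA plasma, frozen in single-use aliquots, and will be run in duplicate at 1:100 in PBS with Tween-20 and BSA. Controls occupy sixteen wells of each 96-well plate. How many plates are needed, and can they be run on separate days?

Model answer. Repeated thawing is no objection to separate days, because each aliquot is used once.

A subtler issue is that detection rests on one region of a protein that normally has partners. Partners can obstruct a binder and create false negatives, which duplicates would merely repeat. This is probably why CCP2 nanobodies can miss C1r in serum, where it sits within C1.

That interference requires assembled C1, and assembly requires calcium. These samples were collected into EDTA, which chelates calcium, and such plasma gives detectable C1r at 1:100.

The ordinary layout therefore stands. Eighty free wells hold forty samples in duplicate, so run three plates, on separate days if convenient, scoring each against its own controls.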